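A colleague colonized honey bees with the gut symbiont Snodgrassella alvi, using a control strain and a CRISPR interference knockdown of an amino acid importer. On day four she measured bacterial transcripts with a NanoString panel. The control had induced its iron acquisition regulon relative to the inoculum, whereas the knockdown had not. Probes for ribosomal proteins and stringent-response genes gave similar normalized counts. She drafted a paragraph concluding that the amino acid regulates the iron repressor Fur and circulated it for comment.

The draft needs evidence that the knockdown could induce any gene on day four. Cells made quiescent by an amino acid shortage would miss the iron response along with every other new response. Normalized probe counts share the limitation of sequencing reads: they show the relative abundance of RNA that is present. The ribosomal and stringent-response probes can therefore look ordinary in cells that are making almost nothing.

The deciding experiment runs as follows.

1. Put a fluorescent reporter into both strains, using an inducer unrelated to iron or to the knockdown system. Confirm induction in culture. A constitutive marker will not serve, because old protein stays fluorescent.

2. Give inducer to one set of bees soon after colonization and another on day four, with vehicle groups at both times. Use the shortest pulse that clearly separates the induced control strain from vehicle. The early set shows that the reporter can work in the knockdown inside a bee.

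3. Detect all bacteria with a separate label. For each biological replicate, divide the number above the vehicle threshold by the total, and compare with the control strain at that time. Even control responders may be a minority.

4. Plate matching guts to distinguish inactivity from death.

An early response that vanishes in viable knockdown cells indicates quiescence. A retained response supports examining Fur or local iron conditions. If the control fails to respond, nothing can be concluded.

She can then check by deleting fur in both backgrounds. A target that is derepressed in cultured knockdown cells but stays low in bees is not being held down by Fur. She should also supply the amino acid and, separately, restore importer expression, although rescue would implicate only the shortage.

This behavior is documented for one species in cultured macrophages and may not occur in bees. For now, her paragraph should report only lower expression of the regulon.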